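A cell biologist would naturally assume that cells tolerating a strong plant extract will tolerate a weaker one. Yet an ethanolic extract can make intestinal cells leak at low doses while seeming harmless at high ones, possibly because its damaging ingredients precipitate.

A hydrophobic antibacterial peptide can also vanish from a screen through excess. A little in an agar well clears the surrounding bacteria, while a lot clears none, for unknown reasons. In each case, the most concentrated sample conceals a real property.

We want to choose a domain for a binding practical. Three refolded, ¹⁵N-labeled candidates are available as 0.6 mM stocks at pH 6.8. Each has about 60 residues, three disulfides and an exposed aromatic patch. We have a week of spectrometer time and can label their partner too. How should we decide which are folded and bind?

These stocks also hold sticky material at high concentration, where apparent activity can drop. Folding is the property at risk of concealment. The NMR mechanism is understood: aggregation broadens core peaks until only flexible regions and unfolded molecules show. An HSQC crowded into 7.8–8.5 ppm can therefore come from a folded candidate, which we would wrongly reject. Dilution alone may not expose it, and the additive that helps needs its own control.

1. Compare each backbone peak count with residues minus prolines minus one.
2. Before rejecting or refolding a candidate with clustered peaks, rerun it at about 20 μM with many more scans.
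3. Add CHAPS gradually to about 10 mM, holding pH and temperature steady. Keep candidates that gain many dispersed peaks.
4. Since CHAPS may obstruct binding, also mix a slight excess of unlabeled candidate with ¹⁵N-labeled partner without detergent. Look for fading or moving peaks, using a nonbinding domain as a control.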